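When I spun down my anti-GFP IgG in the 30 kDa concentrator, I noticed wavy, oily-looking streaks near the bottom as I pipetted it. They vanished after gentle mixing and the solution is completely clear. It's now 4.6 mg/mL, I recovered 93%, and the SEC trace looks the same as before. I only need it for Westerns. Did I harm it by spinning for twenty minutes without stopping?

No, your antibody is fine. Those streaks were schlieren lines, which appear when liquids with different refractive indices mix. Protein builds up in a dense layer at the bottom of the concentrator, and you saw that layer blending into the more dilute solution above it. A clear solution, 93% recovery and an unchanged SEC trace show that it tolerated the spin, and 4.6 mg/mL is a comfortable concentration for an IgG.

Use it for your Westerns, adjusting the dilution to give your usual final concentration. If you don't have one yet, start at 1:5,000, which is about 0.9 µg/mL. Keep a working aliquot at 4 °C and freeze the rest in small portions.

Twenty minutes is a routine spin. If you ever concentrate much further or use a less soluble protein, pause every five to ten minutes and mix gently, keeping the tip off the membrane.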